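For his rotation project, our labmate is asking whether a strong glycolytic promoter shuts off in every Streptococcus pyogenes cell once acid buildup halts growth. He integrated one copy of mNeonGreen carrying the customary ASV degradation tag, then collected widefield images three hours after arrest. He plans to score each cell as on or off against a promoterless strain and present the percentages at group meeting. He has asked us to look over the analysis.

Scoring those images would count active cells as silent, because ASV makes single-copy mNeonGreen almost invisible in S. pyogenes even during growth. He should rebuild with the species' own ssrA tag ending in LDD. Although often treated as non-degradable, it keeps these cells visible and loses roughly half its signal within three hours of a translation block. Evidence across strains is lacking, so he should confirm that growing cells outshine the promoterless control. He can then measure dimming, using cells whose translation was blocked at arrest as the reference for complete shutdown.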